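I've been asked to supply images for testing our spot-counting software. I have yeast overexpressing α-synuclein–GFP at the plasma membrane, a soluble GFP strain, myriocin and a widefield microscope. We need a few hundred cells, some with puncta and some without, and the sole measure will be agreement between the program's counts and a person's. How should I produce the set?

Myriocin is the easy route, though it would have me comparing a protein that loads a membrane with one that doesn't. In such comparisons, the effects of load get attributed to the particular protein. When sphingolipid synthesis is blocked, even harmless GFP forms puncta and can become toxic if it has a plasma membrane anchor, whereas soluble GFP is unaffected. To call the response specific to α-synuclein, I'd need that anchored control.

But the error requires a claim about why the spots form, and we're asking only whether software and a person count them alike. A generic punctum serves perfectly well.

I'll use the two strains I have, induce for about six hours with and without 1 µM myriocin, and image at fixed settings. Then I'll have the spots marked by hand, blind to the program's output, and compare counts cell by cell.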